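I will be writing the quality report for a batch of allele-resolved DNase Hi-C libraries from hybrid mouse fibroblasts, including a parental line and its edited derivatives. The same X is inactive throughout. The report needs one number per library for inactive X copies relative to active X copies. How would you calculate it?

Use only deduplicated, confidently mapped pairs that connect different chromosomes. Count their ends by allele, and divide the ratio of inactive-X parent to active-X parent on the X by that ratio genome-wide.

Including same-chromosome pairs makes the inactive X look about 10–20% too abundant. Edited derivatives can be affected more, so the parent is an unreliable correction.

Real gains may not register faithfully, and a conflicting ratio from genomic DNA would make me abandon the Hi-C figure for that line. Otherwise, enter the between-chromosome value in your report.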